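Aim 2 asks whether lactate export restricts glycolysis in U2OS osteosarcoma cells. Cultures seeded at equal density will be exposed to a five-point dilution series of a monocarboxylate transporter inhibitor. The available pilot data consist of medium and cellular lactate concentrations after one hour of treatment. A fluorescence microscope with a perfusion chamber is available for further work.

Dose and cellular lactate cannot settle this, because accumulating lactate may restore export, while slight cytoplasmic acidification independently slows glycolysis. We will plot post-lag output over 16 hours against permeability, measured as lactate-washout efflux divided by [H⁺]in[lactate]in, tracking intracellular and medium pH throughout. Unchanged output will indicate compensation, and proportional decline at constant intracellular pH will support export limitation.

Published findings are mixed: pancreatic lines largely compensate, whereas osteosarcoma and breast cancer output can remain low. We will therefore verify compensation here and test added lactate, which slows mouse T-cell glycolysis.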